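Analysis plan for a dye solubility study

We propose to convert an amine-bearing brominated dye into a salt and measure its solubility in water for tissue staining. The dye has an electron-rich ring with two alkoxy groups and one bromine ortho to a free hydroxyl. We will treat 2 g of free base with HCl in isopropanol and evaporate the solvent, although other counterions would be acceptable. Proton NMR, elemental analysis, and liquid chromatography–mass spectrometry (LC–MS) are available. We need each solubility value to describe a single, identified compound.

A new salt is normally accepted on its proton spectrum, but aromatic splitting would not distinguish this dye from its chloro analogue. That matters because methanolic HCl replaces some bromine with chlorine and some with hydrogen during methoxymethyl removal from an electron-rich bromoaminocatechol ether, in which bromine is para to the protected hydroxyl and ortho to a dialkylamino group. It has not been established that salt formation does this to our dye. If it does, we would measure the solubility of a mixture.

1. Before committing the batch, we will take a few milligrams through the intended HCl treatment and evaporation.
2. We will compare the crude salt with untreated dye by LC–MS. No protecting group is removed, so the dye's own bromine-79 ion is the reference.
3. We will search 78 mass units lower for debrominated dye, which lacks the 1:1 bromine pair, and 44 lower for chlorinated dye, which has a 3:1 pair.
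4. If salt formation is complete and neither species forms, we will keep HCl.
5. If either forms, we will first try HBr on a small portion. We will slowly add 4 equivalents of acetyl bromide to a roughly 0.1 M methanol solution at −60 °C, stir for 30 minutes cold and 12 hours at room temperature, evaporate, and repeat the LC–MS comparison.
6. We will determine the accepted salt's composition by elemental analysis before calculating yield or molar solubility.

A reviewer may ask, "Can you be certain acetyl bromide will leave your dye intact?"

No. It gives about 95% purity or better with that aminocatechol, and for our dye it is only the first alternative to test. If halogen loss continues, we will try milder conditions. We will scale up only the procedure whose small sample keeps its bromine.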